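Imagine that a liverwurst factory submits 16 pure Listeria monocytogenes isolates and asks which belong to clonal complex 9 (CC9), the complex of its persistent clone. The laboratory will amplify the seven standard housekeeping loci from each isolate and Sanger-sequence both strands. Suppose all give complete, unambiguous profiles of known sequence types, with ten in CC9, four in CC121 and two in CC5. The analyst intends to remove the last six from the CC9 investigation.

Question 1. When is it unsafe to exclude an isolate that fails to type as CC9, and does that apply here?

Answer. It is unsafe when the result comes from a qPCR for the accessory gene lmo1118. Near-identical members of a meat-plant CC9 clone can differ in whether they carry that gene, and those without it test negative. Weak simplex qPCR signals can also suggest the wrong complex. This laboratory, however, reads the seven housekeeping loci that define the complexes. Their sequences give the same assignment whether lmo1118 is present, was lost in the factory, or was lost in culture. No Ct threshold enters the decision either.

Question 2. How should the analyst get from the reads to the assignments?

Answer. She follows ordinary multilocus sequence typing. First, she combines the forward and reverse reads for each locus and trims the consensus to the standard region. Second, she matches each sequence to its allele number in the Listeria typing database. Third, she uses the seven allele numbers to look up the isolate's sequence type. Finally, she records the clonal complex to which that type belongs, alongside the sampling location. Because every profile is complete and recognized, these steps give all 16 isolates a positive identity and leave none unassigned.

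Question 3. Can the six isolates be removed, and what should the factory be told?

Answer. Yes. Each has been identified as a member of another complex by the very genes that define it, and an isolate in CC121 or CC5 cannot belong to a CC9 clone. The factory asked about complex membership, which these data answer directly. The analyst should report ten isolates as CC9, four as CC121 and two as CC5, and remove the latter six from the CC9 investigation as planned.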